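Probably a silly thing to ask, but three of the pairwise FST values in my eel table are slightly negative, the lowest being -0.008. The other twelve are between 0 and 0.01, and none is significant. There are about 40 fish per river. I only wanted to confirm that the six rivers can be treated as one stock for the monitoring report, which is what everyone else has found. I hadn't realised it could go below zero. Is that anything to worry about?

No, that is nothing to worry about. The FST estimator subtracts the differentiation expected from sampling alone, so when the true value is near zero, some estimates fall slightly below it. A value of -0.008 is unremarkable with 40 fish per river and simply means no detectable difference.

Your results support treating the six rivers as one genetic stock, as others have found. Leave the negative values in the table, with a footnote saying that they are interpreted as zero.

For the report, you could write: "Pairwise FST ranged from -0.008 to 0.01 and no comparison was significant, consistent with a single genetic stock across the six rivers."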